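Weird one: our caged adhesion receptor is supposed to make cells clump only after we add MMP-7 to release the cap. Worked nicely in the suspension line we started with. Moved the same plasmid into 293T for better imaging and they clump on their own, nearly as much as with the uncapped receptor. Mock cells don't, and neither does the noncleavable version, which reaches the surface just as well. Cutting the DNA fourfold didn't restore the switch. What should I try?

Most likely the 293T cultures are cutting your linker, since the noncleavable version reaches the surface and stays off. Less DNA wouldn't fix that. These cells express MMP-2, -11, -15, -16 and -17, which can almost fully uncap a broadly cleavable construct, though this varies between labs and linkers. Try these in order:

1. Test for metalloproteases, with those MMPs first and ADAM10 and ADAM17 also possible. Titrate marimastat, or add 10 to 25 µM GM6001, from transfection onward, since receptor already uncapped will stay active. Include vehicle and uncapped controls, and blot for cap loss. Expect partial rescue, so remaining clumps don't rule out MMPs.
2. Check the linker and its junctions for a furin-like basic motif. If there is one, run 25 µM decanoyl-RVKR-CMK in parallel, and remove the motif if that helps.
3. Consider handling and serum. If you lift with trypsin or Accutase, switch to enzyme-free dissociation, restoring calcium before the assay. If the two lines use different media, try overnight serum-free culture.

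You can run all three on one plate. Whichever condition preserves the cap and reduces clumping points to the source.

If either MMP inhibitor works well enough, you can use it for imaging, but wash it out well just before adding MMP-7, which it also inhibits. The ADAM10-preferring inhibitor GI254023X, at about 1 to 3 µM, may be more convenient if ADAM10 is responsible. The lasting fix is to screen a few shorter or more MMP-7-selective linkers, or knock out all five MMPs, allowing several weeks and retesting the switch.

If you mainly need images soon, let the original suspension cells form clumps, then settle them onto poly-L-lysine-coated glass.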